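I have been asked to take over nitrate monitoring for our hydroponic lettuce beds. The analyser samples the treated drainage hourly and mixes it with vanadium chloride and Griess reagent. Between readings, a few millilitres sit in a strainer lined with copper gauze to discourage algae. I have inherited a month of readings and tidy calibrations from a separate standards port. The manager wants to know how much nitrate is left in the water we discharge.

That gauze worries me. Ten minutes against copper mesh can put roughly 5–10 µM copper into so little water, and this assay starts suffering near 2 µM. Vanadium(III) converts Cu(II) to Cu(I), which impairs nitrate reduction and probably destroys the diazonium intermediate needed for colour. Our discharge could look cleaner than it is, and standards entering by another port would never tell me.

I will install a 0.45 µm polyethersulfone filter with plastic fittings and change it often enough to control the algae.

To judge the old record, I will split fresh drainage between the old strainer and the new intake, in replicate, with the usual hour of standing. Percentage bias is 100 × (old/plastic − 1). If it is negative beyond replicate scatter, I will mark the month as unreliable. I cannot predict the loss in this drainage or assume it stayed constant, so I will report from new measurements, checked against simultaneous bottles filled away from the inlet.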